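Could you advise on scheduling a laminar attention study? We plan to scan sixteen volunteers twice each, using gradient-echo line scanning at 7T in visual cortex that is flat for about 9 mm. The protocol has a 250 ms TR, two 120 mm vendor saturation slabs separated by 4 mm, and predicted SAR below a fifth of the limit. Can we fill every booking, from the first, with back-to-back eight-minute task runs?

Most people would ask about RF heating over consecutive runs, but your predicted SAR leaves ample room. The timetable depends more on a sampled volume that is known only from its drawing on the console. Selective pulses change from full effect to none over a finite distance, and that distance increases with the thickness covered. Your slabs will leave live signal well behind their displayed edges, and with no phase encoding it all enters the depth profile. If it extends beyond the flat cortex, layers will mix, and thirty-two sessions could make a layer-specific attention effect look uniform.

Vendor slabs can give a line far wider than their separation. With your gap, some labs obtain 7–9 mm, which would just suit you. Others have to overlap the slabs to achieve that, for reasons still unsettled, so you can't borrow a setting.

Give the first booking to calibration. Collect an unsaturated reference and phase-encoded images with your functional timing, beginning at +4 or +5 mm and stepping down. For a signed gap G, put the slab centres at ±(120 + G)/2 mm. Average about ten profiles at each step, and measure width, leakage and retained centre signal. Carry on into overlap only while enough of that signal remains, then fix the narrowest setting with adequate temporal SNR.

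Confirm the other bookings once that width fits your cortex. If it doesn't, allow programming time for thin, sharp inner bands and thick outer ones, which can reach about 4 mm. In either case, reserve a few minutes before each session's task runs for a saturated, phase-encoded check of width, centring and residual fat.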